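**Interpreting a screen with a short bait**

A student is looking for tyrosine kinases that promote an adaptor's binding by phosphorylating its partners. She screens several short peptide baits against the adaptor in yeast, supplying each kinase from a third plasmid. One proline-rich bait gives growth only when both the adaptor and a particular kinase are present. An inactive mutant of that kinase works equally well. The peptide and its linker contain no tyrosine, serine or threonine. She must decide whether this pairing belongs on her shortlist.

Leave this pairing off the shortlist, and record that the kinase supports the interaction without needing its activity. The ordinary interpretation of the inactive mutant is correct here.

With most baits, that decision would be premature. A kinase can contact both partners and also phosphorylate the bait. If the physical link is enough to turn on a sensitive reporter, disabling catalysis leaves growth unchanged, and a real contribution from phosphorylation goes unseen. Such hits normally remain undetermined until active kinase, inactive kinase and empty vector have been compared in mammalian cells for bait phosphorylation and prey binding.

The composition of this peptide settles the matter. It has no residue that the kinase could phosphorylate, so there is no modification of the peptide for a bridge to conceal. Running the mammalian assays on it would not change the decision.

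The student can confirm the construct by sequencing and move on to her other hits. Her conclusion covers only this peptide, since the full-length protein may have sites elsewhere. Bridging is a plausible explanation for the colonies, although growth alone does not prove it.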